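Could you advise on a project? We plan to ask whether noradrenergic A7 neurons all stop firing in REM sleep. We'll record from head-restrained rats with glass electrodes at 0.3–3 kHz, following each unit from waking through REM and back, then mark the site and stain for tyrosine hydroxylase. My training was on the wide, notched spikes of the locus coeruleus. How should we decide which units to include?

Most people would worry about mistaking a lost unit for a silent one, but following each cell back into waking covers that.

I'd think harder about carrying a familiar appearance into a new population. Once the usual look becomes compulsory, good examples without it get thrown away, and those remaining seem to confirm the rule. Microscopists meet this when told to clear tissue until it is transparent: wheat flower sections stay visible, probably because of their cell walls, yet can give good RNA images.

Your equivalent of transparency would be the wide, notched spike. Many putative noradrenergic A7 cells have no notch, so your claim about all of them could rest on a minority. Width alone would also admit slow ordinary spikes, whose REM firing you might attribute to noradrenergic cells.

What separates the types better is how late the trough falls relative to the first phase. Turn each averaged spike so that its main peak points up. From a consistent onset, measure D2 to the baseline crossing after the peak, and D3 to the following trough. Ordinary spikes should give D3/D2 near 1.5, and those above about 1.7 are your candidates. That cutoff hasn't been independently validated, so adjust it to the gap in your histogram without looking at REM firing. Include candidates as putative noradrenergic, with or without a notch, when their marks lie among stained neurons.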